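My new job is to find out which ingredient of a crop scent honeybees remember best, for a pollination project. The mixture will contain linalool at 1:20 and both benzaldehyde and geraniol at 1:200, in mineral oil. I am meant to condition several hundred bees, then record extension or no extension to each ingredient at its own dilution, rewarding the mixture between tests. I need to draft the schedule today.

Equal response counts do not guarantee that training taught the ingredients equally. With limonene, myrcene and β-pinene at 10:1:1, bees learn the concentrated one best, and it is the only one to equal the blend in a first round at 1:1000. Subsequent rounds at the training dilutions show all three level with it. My linalool-heavy mixture may behave likewise.

That makes a small pilot worthwhile before I commit hundreds of animals. The 1:1000 figure belongs to that trio in hexane, and I have different compounds in oil, so I need to find my own weak level. I'll choose one dilution for all three and confirm that a separate batch of bees can learn and distinguish them there. Otherwise I'd be unable to tell a missed smell from a poor memory.

Then I'll condition two sets of roughly 30 bees, rewarded identically. One gets the ingredients at training strength and the other gets the weak versions, in random order. If dilution reveals a gap that training strength leaves hidden, the dilute round goes first in my schedule.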